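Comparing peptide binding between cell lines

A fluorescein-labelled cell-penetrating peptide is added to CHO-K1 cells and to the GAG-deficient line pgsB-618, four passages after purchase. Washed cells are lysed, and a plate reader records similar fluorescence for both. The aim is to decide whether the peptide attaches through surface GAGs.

This result remains inconclusive until the mutant's phenotype is established. Even fresh stocks can harbour heparan sulfate (HS) producers that take over within weeks, unseen in a lysate. When nine cells in ten bind like the parent, just a tenth of the true difference survives. Alongside the binding assay, stain both lines with an anti-HS antibody and inspect live-cell flow histograms against secondary-only controls. Subclone a mixed mutant at 0.5–1 cell per well, then compare negative and positive clones. Infer HS independence only if uniformly negative cells match positive ones above background.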